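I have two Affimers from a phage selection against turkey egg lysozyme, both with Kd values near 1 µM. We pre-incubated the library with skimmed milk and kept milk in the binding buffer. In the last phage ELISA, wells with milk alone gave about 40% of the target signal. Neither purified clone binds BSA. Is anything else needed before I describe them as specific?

Yes, test purified bovine α-lactalbumin first. This milk protein shares lysozyme's fold, and your high milk signal may reflect binding to it. Depleting and panning in milk do not guarantee that such clones are removed, so a BSA-negative clone could bind it as tightly as lysozyme.

Titrate both proteins in twofold steps from about 0.08 to 10 µM, using the same orientation and fitting model, and record whether the α-lactalbumin is calcium-depleted. Report Kd(α-lactalbumin)/Kd(lysozyme) for each clone. A ratio near one means that it cannot tell them apart.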